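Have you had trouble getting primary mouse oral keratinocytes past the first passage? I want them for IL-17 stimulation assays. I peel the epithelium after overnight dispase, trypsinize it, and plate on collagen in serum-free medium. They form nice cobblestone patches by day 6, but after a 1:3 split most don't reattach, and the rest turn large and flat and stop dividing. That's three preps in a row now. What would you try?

This is a common sticking point, and I'd first add 10 µM Y-27632 from initial plating onward and split 1:1. Large, flat cells suggest differentiation or senescence, which sparse replating encourages. Passage at about 70% confluence, before the patches stratify.

Poor attachment also suggests trypsin damage, since serum-free medium won't neutralize it. Use TrypLE or soybean trypsin inhibitor, then spin and replate on fresh collagen. Check calcium too, aiming for about 0.05 mM.

Divide one prep with and without Y-27632. If both attach poorly overnight, suspect the harvest or coating. If growth still stalls, try irradiated 3T3-J2 feeders with Y-27632.

Meanwhile, you can seed fresh isolates straight into assay wells and stimulate without passaging. Remove the inhibitor 24 to 48 hours before adding IL-17.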